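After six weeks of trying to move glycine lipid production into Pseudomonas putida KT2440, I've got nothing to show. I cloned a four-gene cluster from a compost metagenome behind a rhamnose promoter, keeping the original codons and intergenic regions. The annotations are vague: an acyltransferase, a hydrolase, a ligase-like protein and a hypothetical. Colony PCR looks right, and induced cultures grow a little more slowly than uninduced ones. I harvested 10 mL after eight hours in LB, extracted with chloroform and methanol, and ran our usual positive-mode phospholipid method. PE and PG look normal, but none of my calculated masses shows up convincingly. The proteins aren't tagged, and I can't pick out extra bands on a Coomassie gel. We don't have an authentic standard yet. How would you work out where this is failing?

I'd suspect detection first, then expression, then missing substrates.

1. Extract acidified cells and medium with ethyl acetate, alongside an empty-vector control. Run negative mode and search for the glycine fragment at m/z 74.02, since chain lengths may differ from your predictions. Spike in inexpensive N-palmitoylglycine to check recovery.

2. If the spike appears but no product does, sequence the whole plasmid, confirm rhaS is present, and check all four proteins by proteomics or tagging. Slower growth doesn't prove expression. Give missing proteins new ribosome binding sites and optimised codons.

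3. If they're expressed, add 5 mM glycine, sample at 4 and 24 hours, and try omitting the hydrolase, which might degrade the product.

Meanwhile, try E. coli, with Bacteroides glsB as a positive control, because P. putida readily consumes fatty acids. If both hosts fail and the ligase is GH3-like, it may lack free fatty acid in cells. Test lysate with ATP, magnesium, glycine and detergent-dispersed palmitate or 3-hydroxypalmitate, trying each separately.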